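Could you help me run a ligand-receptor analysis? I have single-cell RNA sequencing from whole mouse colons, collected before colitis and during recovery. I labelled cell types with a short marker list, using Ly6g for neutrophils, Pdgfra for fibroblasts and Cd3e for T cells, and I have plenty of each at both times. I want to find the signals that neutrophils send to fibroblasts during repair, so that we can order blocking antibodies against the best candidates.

Your candidate list depends on rebuilding the neutrophil label. Distal absorptive colonocytes express abundant Ly6g even at baseline, unlike proximal epithelium. Healthy colon has very few neutrophils, so your plentiful baseline population is probably largely epithelial. You could end up buying antibodies against colonocyte ligands.

1. Plot Csf3r, Cxcr2, Epcam and Krt8 across all clusters, including those without Ly6g.
2. Define neutrophils by Csf3r and Cxcr2 in the absence of Epcam and Krt8.
3. Label Ly6g-positive cells with an absorptive epithelial profile as colonocytes. Coexpression of Ly6g and Epcam is not sufficient grounds for calling doublets.
4. Tabulate the corrected neutrophils per mouse. Expect almost none before colitis and perhaps only a small fraction afterwards, partly because dissociation recovers them poorly.
5. Run the interaction analysis with neutrophils and colonocytes as separate senders. Where neutrophils are too scarce, report that their signalling cannot be estimated.

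The expression evidence comes from small groups of female BALB/c mice, so use the first step to confirm it in your animals.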